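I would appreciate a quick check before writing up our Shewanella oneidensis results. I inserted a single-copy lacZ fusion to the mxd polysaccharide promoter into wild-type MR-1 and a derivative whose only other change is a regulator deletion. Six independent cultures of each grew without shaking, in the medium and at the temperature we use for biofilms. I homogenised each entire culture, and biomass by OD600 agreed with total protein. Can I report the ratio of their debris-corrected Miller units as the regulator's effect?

Yes, you can. A ratio like this can mislead when both strains carry a polysaccharide deletion for easier handling, because that deletion may interact with the regulator mutation and create an apparent effect. Your strains are the wild type and a single regulator mutant, so their matrix genes are intact, and you grew them under your biofilm conditions. No additional strains are needed. Compare mean log activities, back-transform the difference and its confidence limits to give mutant over wild type, and report the absolute difference in Miller units alongside it.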